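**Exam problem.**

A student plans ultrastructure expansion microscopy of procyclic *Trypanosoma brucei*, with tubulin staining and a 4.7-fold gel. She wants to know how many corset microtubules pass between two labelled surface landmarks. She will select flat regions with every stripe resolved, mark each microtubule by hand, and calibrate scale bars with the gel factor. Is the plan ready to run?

**Model answer.** One object's calibration is being applied to another, which distorts any result that depends on their scaling equally. The corset does appear to scale differently, probably because of its composition. Its period is about 300 nm, implying sixfold expansion, when gel, cell length and axonemes indicate about 4.7-fold. Measuring that spacing would require a broad search before any narrow window.

Her result, though, is a direct count. Eight resolved microtubules between two landmarks remain eight however far apart they move. The scale bars may overstate native corset distances, but neither they nor a predicted period enter the answer. The plan is ready, and she should mark and count the stripes as proposed.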